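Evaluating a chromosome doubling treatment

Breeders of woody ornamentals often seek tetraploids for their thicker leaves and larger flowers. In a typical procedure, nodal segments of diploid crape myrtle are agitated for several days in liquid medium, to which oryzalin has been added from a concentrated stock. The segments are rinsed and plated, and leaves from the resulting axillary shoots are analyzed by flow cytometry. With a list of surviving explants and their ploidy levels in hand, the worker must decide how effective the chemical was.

The proportion of tetraploids measures the outcome of the whole procedure. Agitation in medium containing solvent can give rise to tetraploids and mixoploids with no antimitotic present, despite the reputed stability of axillary buds. A yield of a few percent may therefore owe little or nothing to the chemical. Stress is a possible but untested cause, and too little is known to predict which species respond this way. The background must be measured in each experiment.

1. **Match the control.** For every genotype, culture drug-free explants at the same time, with the same solvent concentration, agitation, exposure period and transfers. Examine untreated stock as well, in case it is already mixoploid.
2. **Replicate it fully.** Use as many explants as in a treatment. When none of n shoots is polyploid, the true rate may still be as high as about 3/n at 95% confidence. Ruling out 5% thus requires some 60 shoots.
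3. **Include a concentration series.** A response that grows with dose points to the drug. A flat response well above the control may indicate saturation.
4. **Determine ploidy in every group.** This is the essential step, because survival records reveal nothing about background doubling. Analyze one shoot from each surviving explant by an identical procedure, and list tetraploids, mixoploids and octoploids separately.
5. **Take the difference.** The drug's effect is the treated tetraploid yield minus the control yield. Present it per initial explant and per survivor, with confidence intervals, applying Fisher's exact test when counts are low. Treat mortality similarly, as losses from agitated controls can be large and irregular.

A low yield obtained without such a control demonstrates neither success nor failure of the chemical, and should be reported as of unknown cause. The distinction matters much less when yields are high, or when the breeder simply needs a few plants. A stable tetraploid is a useful parent however it arose.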